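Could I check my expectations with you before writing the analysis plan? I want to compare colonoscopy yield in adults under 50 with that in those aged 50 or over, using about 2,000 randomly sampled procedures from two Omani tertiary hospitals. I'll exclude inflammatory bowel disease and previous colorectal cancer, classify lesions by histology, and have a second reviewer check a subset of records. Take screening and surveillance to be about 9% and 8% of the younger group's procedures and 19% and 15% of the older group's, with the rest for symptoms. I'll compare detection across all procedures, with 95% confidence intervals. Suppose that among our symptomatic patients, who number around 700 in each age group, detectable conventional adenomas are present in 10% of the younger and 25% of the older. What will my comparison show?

On the face of it, the older group will have a clearly higher adenoma yield. Could the indication mix manufacture that? Screening and surveillance make up 34% of their procedures against 17% of the younger group's. If those indications yielded, say, 10 to 15 points more than symptoms, the imbalance would contribute only about 2 to 3 points. Your symptomatic patients already differ by 15 points, with a 95% interval of roughly 11 to 19, and pooling plays no part in that.

Could pooling hide the gap instead? With the older group near 25%, almost all of the roughly 140 younger screening and surveillance patients would need an adenoma, which is implausible.

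So the straightforward expectation holds. The exact figures depend on the screening and surveillance yields, but I'd expect roughly 10 to 14% under 50 and 25 to 30% at 50 or over. Your comparison will show a real difference of around 15 points, with well separated confidence intervals.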